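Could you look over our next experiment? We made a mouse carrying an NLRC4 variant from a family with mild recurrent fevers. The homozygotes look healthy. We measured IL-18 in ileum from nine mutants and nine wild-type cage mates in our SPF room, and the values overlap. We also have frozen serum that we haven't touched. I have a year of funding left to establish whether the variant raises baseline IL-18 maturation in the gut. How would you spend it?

Rederive the line germ-free, and compare mutants with wild types both in isolators and in your SPF room. Your mice's normal flora induce enough IL-18 to bury a mild effect, however carefully you pair cage mates. Without flora, wild types should make hardly any, so whatever the variant sustains can stand out.

This week, assay that serum, which may show a difference even now, and book the gnotobiotic facility. Transferring heterozygous embryos and intercrossing the resulting mice will take several months. Ask for culture and 16S PCR checks through to harvest.

Use your existing variance to size four groups of matching age and sex. Flush, weigh and snap-freeze intact ileum and colon, because purified epithelium may show only precursor. Measure everything in one batch, per tissue weight, and fit genotype, housing and their interaction for each segment. The interaction tells you whether removing microbes widens the gap. Then blot one animal per lane, and claim maturation only if the 18 kDa form is stronger.

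There is little precedent across alleles, and yours could need microbes to fire. The SPF groups cover that possibility and let you confirm that the wild-type background actually fell.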